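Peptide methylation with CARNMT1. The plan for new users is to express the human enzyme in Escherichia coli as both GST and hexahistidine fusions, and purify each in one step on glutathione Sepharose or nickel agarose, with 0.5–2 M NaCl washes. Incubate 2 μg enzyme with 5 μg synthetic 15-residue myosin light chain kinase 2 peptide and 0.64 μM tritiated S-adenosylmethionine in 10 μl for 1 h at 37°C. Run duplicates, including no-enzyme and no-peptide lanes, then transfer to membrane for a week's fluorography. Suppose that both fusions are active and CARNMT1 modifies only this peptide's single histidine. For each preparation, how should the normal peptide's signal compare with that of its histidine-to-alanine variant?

I'll follow the tritium, starting with about 6.4 pmol of S-adenosylmethionine in each tube. It meets roughly 30 to 40 pmol of enzyme and 3 nmol of peptide, so only about 0.2% of the peptide can be labelled. That is still ample for a week's fluorography at the usual high specific activity. Label that stays on the cofactor is removed during separation, while any on the enzyme runs far above the peptide.

Could a bacterial methyltransferase take some? One-step purifications do carry contaminants, but to change the comparison, one would have to survive the salt washes and methylate this particular short peptide at a rate approaching that of abundant, active CARNMT1. E. coli's protein methyltransferases mostly recognise specific bacterial substrates. Its isoaspartyl repair enzyme is less selective, but needs a damaged residue and would probably label both peptides. The no-enzyme lane wouldn't expose such a contaminant, but the alanine variant would, and the same histidine-dependent contaminant surviving two different resins is very unlikely.

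Next I follow the labelled peptide, which is only about 1.7 kDa. It could run with the dye front or pass through the membrane, so I'd use a Tricine gel and a short transfer onto 0.2 μm or finer PVDF. Those losses should affect both peptides similarly. Replacing one histidine is unlikely to alter retention enough to create an all-or-none difference, and the variant has no site for CARNMT1 to label anyway.

For both the GST and hexahistidine preparations, I expect a clear band with the normal peptide and background signal with the histidine-to-alanine variant. The no-enzyme and no-peptide lanes should be blank at the peptide's position. Absolute intensity may differ between fusions, since equal masses contain different amounts of active enzyme, but the pattern should be the same and can reasonably be credited to CARNMT1.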